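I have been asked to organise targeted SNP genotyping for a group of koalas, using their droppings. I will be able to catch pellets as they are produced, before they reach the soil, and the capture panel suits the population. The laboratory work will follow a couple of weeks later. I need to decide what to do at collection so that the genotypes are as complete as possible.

My instinct is to freeze the pellets and shave them later, but that would cost me about two thirds of the loci. Washing them first costs about a sixth, nearly as good as tissue, so I need buffer with me at collection.

Within two hours of defecation, I'll put each intact pellet in a 5 mL tube with 800 µL of PowerFecal Pro CD1 lysis buffer, invert 10 times and remove it. I'll freeze the wash at −20°C at once and extract from that liquid within a month.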